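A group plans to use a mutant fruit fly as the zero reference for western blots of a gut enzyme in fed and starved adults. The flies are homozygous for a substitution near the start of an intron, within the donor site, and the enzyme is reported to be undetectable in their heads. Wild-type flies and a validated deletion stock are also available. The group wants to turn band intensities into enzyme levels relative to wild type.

Begin with what makes a band. At equal loading and within the linear range, the signal is S = B + kP, where B is background, P is the amount of enzyme, and k describes how well the assay detects it.

Subtracting the mutant signal from a sample gives k × (P_sample − P_mutant). This measures the sample's enzyme only if P_mutant is negligible.

The genotype does not guarantee that, because an intronic substitution preserves the coding exons. Nor does the earlier blank, which says only that kP fell below one assay's threshold in heads. Many splice mutants are effectively null. In mice, however, a donor mutant reported blank in macrophages can show protein in embryonic fibroblasts, with or without stimulation. Residual productive splicing is the likely cause, and whether the cell types truly differ is unsettled. For fly gut this is a risk, so P_mutant must be measured.

Each term dictates part of that measurement.

1. To find B, load gut extract from the validated deletion, in which P is zero.

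2. To keep k above zero for altered products, use a total-protein antibody whose epitope lies outside any skipped exons.

3. Because P may depend on treatment, load fed and starved guts from each genotype on the same blot.

4. To establish the linear range and detection limit, add a wild-type dilution series.

5. For each condition, calculate f = (S_mutant − S_deletion) / (S_wild type − S_deletion). Background drops out, and k cancels if both products are detected equally well. The result estimates the fraction of enzyme remaining, but says nothing about its completeness or activity.

A distinct band in all three genotypes suggests cross-reactivity and calls for another antibody. If only wild type has the band, keep the splice mutant and report f as below the detection limit. If the mutant has a band that the deletion lacks, treat it as leaky and use the deletion as zero, putting each sample's signal in place of S_mutant in the formula.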